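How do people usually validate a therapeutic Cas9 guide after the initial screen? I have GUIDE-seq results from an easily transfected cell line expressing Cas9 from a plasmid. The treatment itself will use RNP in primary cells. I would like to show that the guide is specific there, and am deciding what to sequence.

Most people start by amplifying the GUIDE-seq hits from their primary cells, reasoning that plasmid expression was the worst case. Unfortunately, those can all come back blank while other sites are edited. The tag misses some infrequent cuts, and a site's rank can change with the cells and delivery.

Sequence computational candidates too. Run a homology search such as COSMID, tolerating three mismatches in the 19 bases closest to the PAM. Take the union with your hits, regardless of cell-line results, and deep-sequence it in the therapeutic cells under the real treatment conditions. Judge each site against matched controls and reproduce weak positives in additional donors, preferably including patients.

If any hold up, try high-fidelity Cas9, remeasure them, and make sure target editing, template integration and viability survive the change.

Publish your selection criteria, sites tested per nuclease and detection limit. You can still miss unnominated sites and large deletions or rearrangements. The evidence here is slim and doesn't establish either list as superior, so see what each contributes for your guide.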